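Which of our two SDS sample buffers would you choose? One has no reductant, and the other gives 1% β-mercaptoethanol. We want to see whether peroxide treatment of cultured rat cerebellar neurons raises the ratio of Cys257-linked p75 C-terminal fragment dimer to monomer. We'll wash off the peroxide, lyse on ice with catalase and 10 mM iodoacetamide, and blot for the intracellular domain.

Continued oxidation in the tube is the natural worry, but your wash, catalase and thiol block address it.

The choice turns on whether the treatment that best preserves a bond also gives the fairest count. It needn't, because conditions that spare the wanted association can spare unwanted ones too, keeping protein out of its proper band.

In your first buffer, the fragment can smear and show little monomer, probably because aggregates retain it. Untreated neurons might then appear largely dimeric already, obscuring any rise with peroxide.

Take the second. It is a peculiarity of this transmembrane dimer that it survives 1% β-mercaptoethanol, enough to clear the smear though far short of the normal 5%. Keep heating and time in buffer the same for every dish. The optimum isn't well established, so run one lysate at 0%, 1% and 5% with empty wells between. Your 1% lane should show both bands. Nudge the concentration up for lingering smear, or down for a lost dimer.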